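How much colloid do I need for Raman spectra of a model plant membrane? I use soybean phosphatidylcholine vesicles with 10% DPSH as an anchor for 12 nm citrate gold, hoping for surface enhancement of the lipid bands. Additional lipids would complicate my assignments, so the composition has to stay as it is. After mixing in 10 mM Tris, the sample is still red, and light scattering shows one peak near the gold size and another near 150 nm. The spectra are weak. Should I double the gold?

More gold will probably just enlarge your free particle peak. DPSH contains an anionic phosphate, so your vesicles push citrate gold away, and the thiols never get close enough to react. A negative zeta potential in your buffer will confirm the barrier.

Since you cannot add a cationic lipid, switch the charge temporarily:

1. Titrate vesicles at 9 mg/mL with 1 M HCl until the zeta potential becomes positive, which may take a pH near 2. Do not acidify the colloid by itself, as it clumps within minutes.
2. For each 220 µL of stirring gold (roughly 1 mM in atoms), add 100 µL of vesicles in 50 µL portions, three minutes apart.
3. Stir for two hours, dialyze overnight against cold Tris, and verify the pH. The gold stays attached once the acid is gone.

Success means a single population, polydispersity around 0.2 or lower, and a Z-average some 15–45 nm above bare vesicles. These conditions are not established for soybean lipids, so check a gold-free, acid-treated sample for damage. Attachment also does not guarantee strong enhancement.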